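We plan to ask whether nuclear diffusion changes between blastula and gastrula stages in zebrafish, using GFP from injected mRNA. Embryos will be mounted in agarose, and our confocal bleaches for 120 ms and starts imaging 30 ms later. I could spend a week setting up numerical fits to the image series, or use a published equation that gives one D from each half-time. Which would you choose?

A half-time compresses an entire curve into one value, and you would be comparing that value between samples whose makeup may differ. Such a summary cannot distinguish a general slowdown from the arrival of a few stragglers, particularly when the method marks stragglers preferentially.

Your bleach would do that. Slow molecules sit through all 120 ms of illumination, whereas fast ones share the dose with others arriving from outside. If gastrula nuclei hold a few percent of slow GFP, the equation could report a developmental drop in diffusion although the fast D is identical. I can't say that they do. Reports of a slow pool in cultured nuclei conflict, and embryos need their own check.

I would take the numerical route, because it lets you make that check. Use each nucleus's outline as a no-flux boundary, simulate the 120 ms bleach and 30 ms delay, and tune the bleaching rate to the first post-bleach profile. Don't simply start from that image, since it cannot tell you how deeply each pool was bleached.

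At each stage, fit a single component first and examine the early residuals, averaged over nuclei. Next free a slow fraction and both coefficients, trying several starts around 5%, 50 µm²/s and 1 µm²/s. The extra pool belongs in the model only if it cures a misfit seen in independent clutches. If it does, ask separately whether the fast D and the slow fraction change with stage.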